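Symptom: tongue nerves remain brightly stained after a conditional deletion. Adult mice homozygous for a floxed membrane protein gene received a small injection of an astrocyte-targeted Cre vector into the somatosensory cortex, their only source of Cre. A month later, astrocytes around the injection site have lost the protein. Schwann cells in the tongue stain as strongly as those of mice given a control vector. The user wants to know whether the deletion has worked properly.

Likely explanation: this is the expected result of a local deletion.

Loss of a Schwann cell protein in tongue becomes a concern when astrocytes are targeted with the Aldh1l1-CreERT2 mouse line and systemic tamoxifen. That transgene is carried throughout the body, and Aldh1l1 is detected in tongue Schwann cells, so nerve staining can fall along with brain staining. Here Cre was supplied only by a small cortical injection. Tongue Schwann cells have no source of recombinase and should keep both alleles.

Action: proceed with routine validation. Map the area of protein loss in cortex, and use cell markers to confirm that it involves astrocytes. Compare it with the matching region in mice given the control vector. If the tongue is to appear in a figure, identify its nerves with an independent marker, subtract background from the glial signal, and plot one average per animal.

The tongue nerves can be presented as tissue outside the targeted area. Their brightness gives no reason to raise the vector dose or repeat the injections.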